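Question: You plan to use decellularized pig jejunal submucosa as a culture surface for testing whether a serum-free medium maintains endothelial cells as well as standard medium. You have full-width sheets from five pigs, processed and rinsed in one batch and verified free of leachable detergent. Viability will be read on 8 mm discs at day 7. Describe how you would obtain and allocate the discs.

Model answer: Detergent carryover is the obvious fear, but the sheets have been cleared of it. However, a disc represents only one spot, and nothing yet ensures that both groups sample the same kinds of spot. Unequal mixtures give unequal averages even when treatment does nothing. Ash surveyors meet this when they tag vigorous basal sprouts on sick trees and ordinary branches on others, understating the sick trees' damage.

The two kinds here are the smooth and wrinkled regions that lie side by side in this submucosa. Routine composition checks don't distinguish them, but viability is about 40 points lower on wrinkled tissue. Punching one lengthwise row per medium could therefore condemn an adequate medium or excuse a poor one.

I would photograph each sheet, cut along the regional boundary, and punch each region separately. Discs from every region of every pig would go randomly to both media. I would calculate differences within regions, treat the five pigs as replicates, and combine regions only if their differences agreed.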